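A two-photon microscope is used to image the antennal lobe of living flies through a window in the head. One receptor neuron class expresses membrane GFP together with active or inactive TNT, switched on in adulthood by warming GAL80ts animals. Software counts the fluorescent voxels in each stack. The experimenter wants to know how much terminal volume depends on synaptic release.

Voxel counts arise from labeled axons, which both silencing and toxin injury can reshape. Schematically, active volume = baseline + silencing effect + injury effect, whereas inactive volume = baseline. Subtraction leaves both effects, so injury must be minimized beforehand. It increases with toxin expression and decreases with age at induction. Therefore, replace prolonged 30°C treatment with eight adult days at 17°C followed by roughly four at 27.5°C. This provisional schedule may leave some injury. Examine coded stacks for beaded, fragmented or absent axons, and select the gentlest induction that blocks transmission to projection neurons.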